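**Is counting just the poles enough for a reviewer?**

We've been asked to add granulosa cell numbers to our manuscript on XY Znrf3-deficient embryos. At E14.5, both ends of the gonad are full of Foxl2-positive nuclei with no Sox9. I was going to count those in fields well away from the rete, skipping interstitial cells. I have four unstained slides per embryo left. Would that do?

**Best answer:** Co-stain those slides for Pax8 with Foxl2 and Sox9, counting even faint signal above negative-control background. These mutants accumulate feminised supporting-like cells that express Foxl2 with little Pax8 and apparently reach the poles, so your fields would still overcount granulosa cells.

Report Foxl2-only cells as candidate granulosa cells and Foxl2/Pax8 cells separately, covering the centre and mesonephric border too. Tell the reviewer that the numbers are provisional. The stain is unvalidated and no known marker cleanly splits these types, so confirmation takes single-cell RNA sequencing with matched controls.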